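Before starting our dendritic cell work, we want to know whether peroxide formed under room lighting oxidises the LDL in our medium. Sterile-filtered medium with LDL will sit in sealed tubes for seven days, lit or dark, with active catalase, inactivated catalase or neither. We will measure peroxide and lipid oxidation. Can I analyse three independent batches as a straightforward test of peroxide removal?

Week-long scavenging can be hard to interpret when the source of the scavenged molecule is able to respond. Monocytes that become dendritic cells in catalase can show more oxidant signal internally while their medium shows less, apparently by boosting production.

That requires living cells, and your tubes contain none. Your peroxide comes from photochemistry in the very solution that holds the enzyme and that you will sample, so there is no adapting interior to overlook.

Go ahead as planned. Treat batch as a blocking factor, and test whether active catalase reduces the light-dependent lipid oxidation relative to the inactivated enzyme.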